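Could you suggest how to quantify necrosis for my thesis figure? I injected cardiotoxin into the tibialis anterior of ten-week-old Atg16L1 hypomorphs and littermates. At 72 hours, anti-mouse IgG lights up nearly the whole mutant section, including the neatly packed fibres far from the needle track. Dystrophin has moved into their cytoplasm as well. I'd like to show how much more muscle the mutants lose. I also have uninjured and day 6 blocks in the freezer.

Those neatly packed fibres may well be alive. IgG enters through a permeable membrane, and dystrophin can move inside fibres that apparently recover, so neither establishes muscle loss.

Start by cutting the uninjured blocks to establish background staining and normal calibre for each genotype, as hypomorph fibres may start out smaller. Then code your 72-hour slides and score entire sections alongside H&E. Call a positive fibre leaky if it retains normal size, shape and peripheral nuclei and has no infiltrate around it. Reserve necrotic for positive fibres surrounded or invaded by cells, usually with shrunken or distorted outlines. Keep doubtful and regenerating fibres apart.

Plot leaky and necrotic fibres as separate percentages of all fibres, one point per mouse. Add lesion area and necrotic fibres per square millimetre of lesion, since mutants could also have more true necrosis.

Finally, section the same region at day 6. Survivors should be full-sized and IgG-negative, with peripheral nuclei and dystrophin back at the membrane. Replacements would be small, centrally nucleated and positive for embryonic myosin. Describe survival as inferred, because these are different animals.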